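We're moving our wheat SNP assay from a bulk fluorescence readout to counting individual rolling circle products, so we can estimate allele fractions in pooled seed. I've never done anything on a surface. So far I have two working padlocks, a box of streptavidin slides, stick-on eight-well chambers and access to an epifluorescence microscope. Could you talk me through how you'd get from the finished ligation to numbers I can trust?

I'd keep the ligation in solution, capture the circles on a biotinylated primer and amplify them on the slide. Each padlock needs its own detection sequence, ideally alongside a shared primer site.

1. Attach the chambers and add about 50 nM 5′-biotinylated primer, with a short spacer, for 30 minutes. Wash with PBS containing 0.05% Tween 20 and block with BSA. Keep the wells wet from here on.
2. Heat the ligation to 95 °C for a few minutes to release genomic DNA, chill it, and hybridise in high-salt buffer for an hour at 37 °C. Try three tenfold dilutions initially.
3. Wash, then amplify for 60 to 90 minutes at 30 °C with about 0.3 U/µL phi29 polymerase, 250 µM dNTPs, 0.2 mg/mL BSA and 15% PEG 4000 in its buffer. Use a humid box. The PEG helps each circle give one bright, round spot. Without it, products on streptavidin glass tend to spread into faint, irregular shapes that get missed or counted twice. The optimum may vary between slide types, so compare 0, 10, 15 and 20% once on yours.
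4. Stain with 50 nM each of Cy3 and Cy5 detection oligos in 2× SSC with 20% formamide for 30 minutes at 37 °C. Wash, remove the chambers and mount in antifade.
5. Image at least ten preset fields at 20x or 40x, avoiding edges. Aim for a few hundred separate spots per field, since overlaps undercount the commoner allele.
6. Count with Find Maxima in Fiji using fixed settings, subtract no-template counts and divide each allele's count by the total. With 2,000 spots, a 10% fraction has a counting standard error of about 0.7 percentage points.
7. Calibrate with both pure genotypes and 5, 25, 50 and 75% mixtures, ligated in triplicate. This reveals unequal padlock efficiency and signal from wheat homoeologues.

Practise with circles ligated on synthetic targets, and keep one such well on every slide to separate surface failures from ligation failures. If capture is troublesome, amplify in solution (no PEG needed) and let the labelled products stick to positively charged slides.

Grind the pools thoroughly and use enough seed, because 100 inbred seeds give a sampling error of three percentage points at that same 10% fraction.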